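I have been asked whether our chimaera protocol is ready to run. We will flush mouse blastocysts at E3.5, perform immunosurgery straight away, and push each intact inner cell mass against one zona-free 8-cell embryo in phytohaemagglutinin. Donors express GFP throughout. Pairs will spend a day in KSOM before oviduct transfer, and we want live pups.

A host has to engulf a solid graft from one side, which makes me ask whether the graft's sides differ. An established epithelium on the far side can remain exposed, probably because the enclosing sheet cannot travel over it. That happens with E4.5 ICMs: unless their primitive endoderm is placed against the host, it occupies surface that should be trophectoderm, and the embryos implant without reaching term.

This requires endoderm that has already sorted into a layer. Our ICMs will be isolated at E3.5, when the epiblast and endoderm precursors are still intermingled, so there is no endoderm face to point either way.

I'll approve the protocol as written. We can join each pair however it happens to lie, rinse in M2, culture for about 24 hours and transfer to day-one pseudopregnant recipients.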